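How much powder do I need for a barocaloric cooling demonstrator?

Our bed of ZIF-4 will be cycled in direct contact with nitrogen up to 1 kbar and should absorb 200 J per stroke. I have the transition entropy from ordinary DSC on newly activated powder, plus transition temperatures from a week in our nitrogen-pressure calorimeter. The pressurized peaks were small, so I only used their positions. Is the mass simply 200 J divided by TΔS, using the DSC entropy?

Best answer: That could undersize the bed severely, perhaps tenfold. Your DSC describes fresh powder, whereas the machine will contain powder altered by nitrogen in its pores. Hours of exposure can displace the transition by tens of kelvin and leave much of the solid inactive, some as a dense polymorph that pumping is unlikely to restore.

Take the powder from your pressure calorimeter and repeat the ambient DSC over a wide range, looking for a weak, displaced peak. Integrate your pressurized peaks too, and check them against isothermal pressure sweeps over the intended stroke.

Then estimate the minimum charge as m = Q/[TΔS(total)], using the exposed powder's entropy per total mass under operating conditions. Diffraction above and below its transition will give the active fraction, f = 1 − w(dense) − w(untransformed). ΔS(total)/f describes the working crystals, but do not size the bed with it, because you must load the inactive ones too.

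Long-term behavior is poorly established, so recheck the heat after storage and cycling. Also consider a non-penetrating pressure fluid.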